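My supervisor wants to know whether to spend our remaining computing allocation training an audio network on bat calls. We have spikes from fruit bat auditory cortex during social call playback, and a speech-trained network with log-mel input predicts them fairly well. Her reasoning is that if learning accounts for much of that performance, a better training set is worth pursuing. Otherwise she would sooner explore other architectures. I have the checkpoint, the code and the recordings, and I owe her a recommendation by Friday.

Her decision turns on the gain from learning, so I need the right zero point. Scrambling the checkpoint's weights would be quick, but it can wipe out acoustic information that a never-trained network carries. The resulting gap could sell her an expensive run on false grounds.

I will instead create several seeds with default initialization, keeping the log-mel front end and importing no learned weights or normalization statistics. Their first layers ought to predict spikes about as well as the log-mel input does under the same regression and lags. If they do much worse, I will hunt for dead or saturated units before advising anything.

My memo will give trained minus freshly initialized, next to whichever of the cochleagram and log-mel baselines wins on validation data. With spectrogram input, that gain could well be small, which by her rule favors exploring architectures, although it cannot prove that training on calls would fail. Evidence on the scrambling penalty is sparse and its size depends on the sounds, so I could only learn it for bat calls by running both controls.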